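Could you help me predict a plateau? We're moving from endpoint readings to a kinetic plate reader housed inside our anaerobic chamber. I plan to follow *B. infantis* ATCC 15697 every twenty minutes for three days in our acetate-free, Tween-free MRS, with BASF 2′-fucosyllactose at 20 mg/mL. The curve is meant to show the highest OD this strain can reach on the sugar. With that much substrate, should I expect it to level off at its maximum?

Expect a final OD only a little above half the attainable value. Under these conditions the strain peaks at 4–8 mg/mL, and reading it more often won't reveal that from a single dose.

I would fill the plate with 2, 4, 6, 8, 10, 15, 18 and 20 mg/mL at equal medium strength. After 72 hours, resuspend and take a final reading. Measure pH too before blaming acid, which probably doesn't explain the decline by itself. Use the curve with the highest final OD as your benchmark, labelled with its concentration.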